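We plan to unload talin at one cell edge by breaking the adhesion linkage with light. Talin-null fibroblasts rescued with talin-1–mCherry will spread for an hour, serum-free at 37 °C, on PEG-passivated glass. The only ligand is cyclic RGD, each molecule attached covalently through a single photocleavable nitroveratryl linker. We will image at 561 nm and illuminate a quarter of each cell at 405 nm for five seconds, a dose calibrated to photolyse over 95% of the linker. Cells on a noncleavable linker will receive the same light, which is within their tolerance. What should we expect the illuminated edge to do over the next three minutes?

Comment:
Our talin is stretched because actomyosin pulls on one end while integrin, bound to anchored RGD, holds the other. Cutting the anchor should remove that load even if the peptide stays in the integrin, so we first ask whether anything else could hold the edge down. Fibroblasts do secrete fibronectin, and after a long culture they might be gripping their own matrix. With just one serum-free hour on PEG, though, they have had little time to deposit any and have little to stick it to.

What about the linkers that survive? Each ligand hangs from a single tether, so cleaving over 95% of linkers releases the same share of ligands. The few bonds left would inherit, on average, twenty times their previous load or more, and should fail quickly. A very dense coating could offer enough surviving RGD for some rebinding, but that is more likely to leave occasional tethers than to preserve a whole contractile edge.

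We might also wonder about the cells, since some talin-null lines still express talin-2. That would offer no escape here, because either isoform pulls through the same severed ligand. As for the light, nitroveratryl groups absorb negligibly at 561 nm, so imaging should not release the cells early. The 405 nm pulse is tolerated, and our noncleavable surface will reveal any mCherry bleaching or movement caused by illumination itself.

We therefore expect talin in the illuminated quarter to unload within seconds, and that edge to stop advancing and retract towards the cell body, probably starting within the first minute. Its talin clusters should slide inward and fade over the three minutes, with the loss of fluorescence lagging behind the loss of force. The unlit regions should stay attached, and control cells should remain spread. We are confident about the direction, less so about the exact speed, and we will run the experiment as designed.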